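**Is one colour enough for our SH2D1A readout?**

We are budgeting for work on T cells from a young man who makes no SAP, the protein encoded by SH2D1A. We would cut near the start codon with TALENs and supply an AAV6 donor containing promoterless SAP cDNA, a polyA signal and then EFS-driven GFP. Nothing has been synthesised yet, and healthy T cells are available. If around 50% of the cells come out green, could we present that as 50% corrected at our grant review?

**Best answer**

No, and you should change the donor before paying for it. In SAP-deficient patient T cells, that construct turns about half the cells green without bringing SAP back. GFP has its own promoter and is made regardless of whether the cDNA is expressed. Ending the cDNA with a fragment of its native 3′ untranslated region, in place of the standard polyA signal, fails too.

1. Use codon-optimised SAP cDNA and remove its stop codon.
2. Follow it in frame with P2A and GFP. P2A is a short peptide that allows both proteins to be made from one transcript.
3. Add the WPRE expression element and an SV40 polyA signal. Leave out EFS and every other internal promoter. This is the change that matters most.
4. Put the cassette between 850 bp homology arms, package it in AAV6 and use your TALENs at the start codon.
5. Set up patient cells with donor plus nuclease, with donor alone and with neither. Include healthy cells to show the normal SAP level.
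6. About five days later, measure GFP and intracellular SAP by flow cytometry. Present the SAP-positive percentage and the signal per cell alongside the green percentage.

With this design, expect normal SAP levels in nearly half the patient's T cells, and a green fraction that matches the SAP-positive one. If a later clinical version drops P2A-GFP, stain for SAP again.

**Follow-up:** What is actually wrong with the EFS version? Would you advise something else if the explanation turned out differently?

**Reply:** One guess is that EFS suppresses the native promoter on which the cDNA depends, but that has not been demonstrated. Faulty integration is less likely, since the same arms work in other donors. The advice rests on which construct restores SAP, so it holds under either explanation. Order the P2A version.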